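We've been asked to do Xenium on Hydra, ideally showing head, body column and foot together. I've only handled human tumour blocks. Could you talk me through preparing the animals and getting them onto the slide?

I'd use fixed frozen longitudinal sections, piloted on ordinary slides first. You'll need a custom Hydra panel, so order early.

1. Starve animals for 48 hours to clear food.
2. Relax them in 2% urethane in Hydra medium for about two minutes, then fix extended in 4% PFA for about an hour.
3. Wash in RNase-free PBS and sink in 30% sucrose at 4°C.
4. Lay several parallel against the bottom of an OCT mould and freeze. Thin animals can freeze tilted, so check that pilot sections include both head and foot. If not, cut an OCT bed flat on the chuck, lay animals along it, cover with chilled OCT and freeze. Keep the chuck's angle and rotation unchanged so they lie in the cutting plane.
5. Cut at 10 µm around -20°C, collecting early because they're easily trimmed away.
6. Thaw-mount within the chilled Xenium slide's sample area and store at -80°C.

Check with 10x about pretreatment for fixed frozen tissue, and check RNA quality if you re-embed frozen animals. If sections lift, try FFPE, aligning the animals in agarose before processing.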